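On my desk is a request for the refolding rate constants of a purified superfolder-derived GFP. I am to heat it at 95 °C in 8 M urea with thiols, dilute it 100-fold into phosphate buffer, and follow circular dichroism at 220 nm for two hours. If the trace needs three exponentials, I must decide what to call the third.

Could the third be something besides folding? After hot urea and thiols, this GFP regains about 10–20% of its recovered fluorescence at the pace of chromophore maturation, the chemistry that makes it glow. With a fluorescence trace, I would therefore compare the slowest rate with that of a dithionite-reduced aliquot, which measures chromophore oxidation.

But I am recording ellipticity at 220 nm. That reports secondary structure, whether or not the molecule glows. I'll subtract the blank, fit the fewest exponentials that describe the trace, and report them all as folding phases.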